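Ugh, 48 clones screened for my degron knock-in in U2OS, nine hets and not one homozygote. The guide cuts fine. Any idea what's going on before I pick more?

My best bet is copy number. U2OS is highly aneuploid, so you may need to tag three or four alleles. With only nine positives in 48, getting no homozygotes is unsurprising, and I wouldn't pick more from the same pool.

- Extra copies are the likeliest cause. Measure them by ddPCR or copy-number qPCR, then enrich with two donors carrying different resistance markers, or sort the brightest few percent if the tag is fluorescent. Adding 1 to 2 µM M3814 for 24 hours after transfection also favours knock-in. Double selection can still leave a third allele untagged.
- Your PCR may be hiding a success. The short untagged product amplifies preferentially, so a few contaminating cells or a pseudogene can make a homozygote look heterozygous. Use locus-specific primers outside the arms, and reclone anything with only a faint untagged band.
- The tagged protein may not support growth. Suspect this if the gene is essential and the fusion is weak or mislocalised. Try the other terminus or a longer linker. If wild-type OsTIR1 is already present, basal degradation could be responsible, so use the F74G version or add TIR1 last.

The quickest test is to blot all nine with an antibody against the native protein, with and without ligand, and sequence their untagged PCR bands. A strong, degradable fusion beside a normal band points to a numbers problem. A clone with no untagged protein may already be usable, because indels can inactivate the remaining alleles, especially at the N-terminus. Cuts near the stop codon usually leave functional protein.

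Otherwise, retarget your best het with a second marker. Use that sequencing to choose the guide, since the remaining alleles probably carry indels that block your original one, and make sure it spares the tagged allele. If that fails too, express a guide-resistant degron fusion and knock out the endogenous copies, or move to near-diploid HCT116 if the biology allows.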